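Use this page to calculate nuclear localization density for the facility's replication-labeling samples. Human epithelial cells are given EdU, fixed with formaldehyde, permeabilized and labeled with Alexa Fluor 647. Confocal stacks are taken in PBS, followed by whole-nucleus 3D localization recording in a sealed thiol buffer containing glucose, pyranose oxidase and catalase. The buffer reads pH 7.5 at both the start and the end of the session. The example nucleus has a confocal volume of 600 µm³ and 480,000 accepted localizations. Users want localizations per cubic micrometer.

A hasty calculation that allowed for acid shrinkage would overstate this density by a factor of about 1.7. That allowance belongs to fixed nuclei transferred suddenly to around pH 3.6, as may happen when making YOYO-1 blink. Such nuclei can lose roughly 40% of their volume in minutes, which is why those samples are better acidified over hours with glucose oxidase. Here the buffer stays at pH 7.5, and pyranose oxidase removes oxygen without acidifying it. The ordinary calculation applies.

1. Copy the starting and final pH into the analysis record. This documents the conditions and lets a later reader see why the volume was used as measured.

2. Match each localization dataset to its confocal nucleus, using the stage position and nuclear outline. Nuclei vary in size, so the count and volume must belong to the same cell.

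3. Obtain the volume V by multiplying the number of voxels inside the nuclear boundary by the calibrated voxel volume. Keep one segmentation rule throughout, because moving the boundary changes the answer. In the example, V is 600 µm³.

4. Apply the usual drift correction and fit-quality filters, then count the localizations N within that boundary. Use identical settings for samples being compared, since filtering alters the count. In the example, N is 480,000.

5. Divide N by V, with no shrinkage factor, because the specimen never underwent an acid exchange. The result is 480,000/600, or 800 localizations per µm³.

6. Report that value with the buffer, the acquisition settings and a note that the volume was measured in PBS. Describe it as a localization density, because one dye molecule can blink several times and the count is not a direct measure of DNA content.

7. Repeat for the remaining nuclei and summarize by independent preparation, since cells on one coverslip share their labeling and imaging conditions.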